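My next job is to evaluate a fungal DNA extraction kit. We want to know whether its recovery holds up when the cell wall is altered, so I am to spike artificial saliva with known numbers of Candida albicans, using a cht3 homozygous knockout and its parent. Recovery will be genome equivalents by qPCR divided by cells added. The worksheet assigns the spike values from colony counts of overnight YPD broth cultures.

Everything here depends on knowing how many cells I add. Without Cht3, cells grown in YPD broth remain linked, and each group makes a single colony while contributing all its genomes. If groups average three cells, a true recovery of 30% would look like 90%. Switching the broth from 30°C to 37°C would not free them, and neither would a longer incubation.

I need growth conditions in which the knockout comes apart by itself. I'll pour Winge agar with 3 g yeast extract, 2 g glucose and 20 g agar per liter. Knockout and parent each get 24 hours on it at 30°C, followed by 14 hours on a fresh streak at 30°C. I'll make the spikes by collecting that growth directly into PBS and washing it. Liquid Winge is no shortcut, as it can induce filaments.

This preparation has little quantitative backing, so before assigning values I'll tally cell bodies in a few hundred particles of each strain. I want matching ratios and mostly singles or budding pairs. The report will specify medium and growth phase, since both can affect the wall.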